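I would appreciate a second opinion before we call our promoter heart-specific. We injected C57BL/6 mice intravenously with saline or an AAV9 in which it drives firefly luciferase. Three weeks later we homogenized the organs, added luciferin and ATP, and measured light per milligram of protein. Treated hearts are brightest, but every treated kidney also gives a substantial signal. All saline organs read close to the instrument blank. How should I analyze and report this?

The usual approach is to credit activity above the blank to the reporter, and its weakness is that a tissue may supply the same activity itself. That happens with placental alkaline phosphatase reporters, because native mouse kidney activity can persist through heating at 65 °C and L-homoarginine. Your reporter is firefly luciferase, however, and kidney phosphatases do not make light from luciferin and ATP. Your low saline readings agree, so the ordinary interpretation holds.

Check that the readings fall within the luminometer's linear range. For each organ, subtract the saline mean from the treated mean, using your protein-normalized values, and give a confidence interval with the mouse as the unit. Keep kidney in the comparison and report its excess as reporter expression. You can describe the construct as favoring heart, with off-target renal expression at this capsid, route and dose.

For organs that stayed dark, measure vector genomes by qPCR. Finding genomes supports promoter restriction there, whereas finding none means the promoter was not tested in that organ.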